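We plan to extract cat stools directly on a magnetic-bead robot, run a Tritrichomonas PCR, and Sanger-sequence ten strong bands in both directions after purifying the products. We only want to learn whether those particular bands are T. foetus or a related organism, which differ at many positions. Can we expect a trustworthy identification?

Yes, although crude material entering an enzyme reaction does raise a familiar concern: its other contents can hold back the signal. Nasal extracts from sheep can conceal a mycoplasma from PCR until they are diluted. Direct cat fecal extracts are very often inhibited too, and a survey would benefit from washing the stool in 2:1 chloroform:methanol, which regains three to four cycles.

That harm, however, requires a conclusion drawn from an amount or an absence. Yours comes from the sequence of products that have already amplified. Inhibitors may have slowed their appearance, but cannot turn one organism's sequence into another's.

Extract as planned, purify the ten products, and compare the reads with reference sequences.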